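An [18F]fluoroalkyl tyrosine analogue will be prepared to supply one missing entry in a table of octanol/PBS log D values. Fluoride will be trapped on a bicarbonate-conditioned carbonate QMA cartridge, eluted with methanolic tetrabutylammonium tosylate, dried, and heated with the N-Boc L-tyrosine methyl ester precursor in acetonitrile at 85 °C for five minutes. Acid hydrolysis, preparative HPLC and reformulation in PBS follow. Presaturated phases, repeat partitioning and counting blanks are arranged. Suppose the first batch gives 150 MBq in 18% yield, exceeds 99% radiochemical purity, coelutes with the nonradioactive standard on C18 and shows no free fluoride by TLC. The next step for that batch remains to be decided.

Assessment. The batch has one purpose, a partition ratio measured by counting, so further characterisation is justified only by something that could move radioactivity between octanol and PBS. The activity is ample, since 150 MBq covers replicate partitions through several half-lives, and the 18% yield has no bearing on the ratio.

Stereochemistry is the most obvious unmeasured property. The precursor is an L-amino acid ester with an enolisable α-position, and some bicarbonate or carbonate may accompany the fluoride off the cartridge despite the nearly neutral tosylate eluent. Partial racemisation in hot acetonitrile is therefore possible, and C18 coelution would not reveal it. However, octanol and PBS are both achiral, so the two enantiomers have identical distribution coefficients. Even a racemate would give the correct entry at tracer concentration. Enantiomeric purity would matter for transporter uptake or imaging, neither of which is proposed.

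The eluent salt could matter in principle, because tetrabutylammonium and tosylate are lipophilic ions capable of carrying charged partners into octanol. Here the product has passed through preparative HPLC and reformulation, and only a small aliquot enters each partition. Any remaining traces would be swamped by buffer ions, while the amino acid itself is predominantly a zwitterion with no net charge at pH 7.4.

Radioactive impurities deserve the closest attention. A hydrophilic tyrosine analogue puts only a small share of its counts into octanol, so even a fraction of a percent of surviving methyl ester or Boc-protected material could inflate that share. These species separate readily from the free amino acid on reversed phase, however, and the arranged repeat partitioning would expose a residue as a drifting ratio. Free fluoride, which C18 analysis can underestimate, has been checked independently by TLC, and the blanks address low octanol counts.

The batch should go directly into the octanol/PBS measurement as arranged, without chiral analysis or further purification. Confidence is high that it is fit to supply the missing value.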